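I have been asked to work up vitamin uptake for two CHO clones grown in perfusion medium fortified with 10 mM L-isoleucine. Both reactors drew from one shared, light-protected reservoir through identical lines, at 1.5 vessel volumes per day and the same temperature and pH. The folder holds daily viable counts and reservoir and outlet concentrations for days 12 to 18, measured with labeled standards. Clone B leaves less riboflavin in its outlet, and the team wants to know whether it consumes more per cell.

My first question is whether one inlet value can serve both cultures. It can fail when one medium receives millimolar keto isoleucine, which can deplete riboflavin before the cells see it while leaving thiamine essentially intact. The two feeds then differ, and borrowing the control's inlet turns chemical loss into apparent uptake.

Here the supplement is the ordinary amino acid, and both clones drew it from the same measured reservoir. No keto acid was added to set one feed apart. The shared inlet is the true inlet for both, so I can use the standard calculation on the data I have.

1. I'll plot viable density and outlet concentration over days 12 to 18 and keep the period in which both are level, since the balance assumes steady state.
2. I'll pair each day's reservoir concentration, Cin, with each reactor's outlet concentration, Cout, and viable cell density, Xv.
3. I'll calculate q = D × (Cin − Cout)/Xv, with D equal to 1.5 per day. With concentrations in nmol/L and density in millions of cells per mL, q comes out in pmol per million cells per day.
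4. I'll average the daily values for each clone and show their spread. These are repeated readings of one reactor per clone, so I won't present them as independent cultures.
5. I'll compare the gap between the clones with the uncertainty in the assay and the counts, and then treat the other vitamins in the same way.

Clone B's lower outlet means that its reactor removes more riboflavin, and dividing by cell density will tell me whether that simply reflects having more cells. If its q is clearly higher, I'll report higher uptake per cell in this run. I see no reason to request extra media or riboflavin add-back cultures.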